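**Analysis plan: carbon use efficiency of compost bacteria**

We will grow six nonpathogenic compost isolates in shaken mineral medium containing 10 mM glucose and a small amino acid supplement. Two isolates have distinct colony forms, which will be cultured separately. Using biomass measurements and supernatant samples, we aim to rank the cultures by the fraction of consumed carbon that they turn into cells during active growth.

The ranking depends on whether glucose that disappears has actually been consumed. In shaken, citrate-supplemented RPMI, *Burkholderia pseudomallei* temporarily accumulates gluconate equal to roughly 30–90% of its glucose supply. We do not know whether our isolates behave similarly in mineral medium. Any that do would appear to consume too much carbon and would rank as less efficient than they are.

1. We will assay glucose, gluconate and 2-ketogluconate in fresh medium, and again when glucose is about half gone and almost gone. Every isolate and colony form will be screened, since similar glucose curves do not imply similar gluconate levels. None will be exempted on genomic grounds, because accumulation can occur without an annotated glucose dehydrogenase.

2. We will express the increase in each acid as a molar share of the missing glucose. A share will count as meaningful if it exceeds assay uncertainty and could affect the efficiency estimate.

3. Where gluconate is meaningful, we will measure it together with glucose by proton NMR over the whole time course. Net consumption at time t will be ([glucose] + [gluconate]) at the start minus the same sum at t. Multiplying by six and by culture volume will convert this to an amount of carbon.

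4. If 2-ketogluconate appears, we will first try including it in the remaining pool. How accurate that adjustment is remains an open question, so we will show the affected results with and without it.

5. We will add the carbon removed as amino acids and check that the total can plausibly support the biomass formed. Efficiency will be biomass carbon gained divided by that total.

Cultures with negligible amounts of both acids will be ranked using ordinary glucose loss for the sugar term. Those with meaningful gluconate will be ranked using the summed pool.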